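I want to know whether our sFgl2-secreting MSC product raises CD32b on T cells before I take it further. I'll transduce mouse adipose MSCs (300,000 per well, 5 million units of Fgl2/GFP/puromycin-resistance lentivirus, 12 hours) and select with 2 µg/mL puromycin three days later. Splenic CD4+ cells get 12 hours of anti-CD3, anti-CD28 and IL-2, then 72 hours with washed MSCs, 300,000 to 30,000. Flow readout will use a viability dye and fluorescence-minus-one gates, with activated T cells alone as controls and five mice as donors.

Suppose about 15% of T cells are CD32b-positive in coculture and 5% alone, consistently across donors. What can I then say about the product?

The comparison is between activated T cells with the finished product and the same donors' cells without it. Transduction and puromycin selection could alter what the MSCs secrete, and unmodified MSCs can themselves change T-cell phenotype. Those effects could be large enough to explain the whole increase. However, they are all properties of the product being tested, so they would undermine only a claim that Fgl2 is responsible. Carried-over virus or puromycin is unlikely to matter after medium changes and washing.

A second concern is whether the positive events are really T cells. Residual B cells and myeloid cells carry abundant CD32b, and detached MSCs are autofluorescent. To explain the rise, such cells or their conjugates would have to make up about a tenth of the analysed events. That is unlikely within a live, singlet, CD4-positive lymphocyte gate, especially as the MSCs are much larger and express GFP.

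The result would support saying that the product raises the CD32b-positive fraction of activated mouse CD4+ T cells from about 5% to 15%, a threefold or ten-percentage-point increase, after 72 hours under these coculture conditions. That answers the question posed and is a reasonable basis for taking the product further. The percentage does not distinguish new expression from preferential survival or expansion of positive cells. Attributing the effect specifically to sFgl2 would require a further comparison with identically transduced and selected control-vector MSCs.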